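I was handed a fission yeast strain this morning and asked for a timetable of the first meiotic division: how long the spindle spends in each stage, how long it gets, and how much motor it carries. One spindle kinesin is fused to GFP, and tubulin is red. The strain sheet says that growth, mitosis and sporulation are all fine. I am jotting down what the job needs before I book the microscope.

A quick timetable could pass off a weak motor mutant's behavior as normal meiosis. Tags that clear everything on that sheet can still impair meiosis I, and faulty spindles often make spores anyway. I should expect some of the loss-of-function phenotype, although too few tags have been checked to be certain about mine.

So I will look up the mutant's visible defects and score them directly. Above all, I need the untagged strain alongside, in rich-medium mitosis, mating-medium mitosis and meiosis I, to tell medium from division type. I will take stacks every minute for three to four hours, through breakdown.

Then I will compare duration, length, velocity and defect frequency separately for assembly, metaphase and anaphase. Twenty cells each should reveal big changes, though twenty clean cells still allow a defect rate near 15%.

Timings for any altered phase must come from untagged cells. I will measure motor only in a matching phase, as integrated GFP over tubulin from background-subtracted line scans of sum projections, and flag that native levels may differ.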